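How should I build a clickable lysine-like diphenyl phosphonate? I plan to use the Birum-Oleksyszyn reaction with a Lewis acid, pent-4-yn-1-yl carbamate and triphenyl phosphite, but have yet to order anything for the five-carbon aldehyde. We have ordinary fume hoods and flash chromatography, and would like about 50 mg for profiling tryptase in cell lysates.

Best answer: Your purchase fixes how a reactive group will be disguised during an acidic step. If acid is also how that disguise normally comes off, it may slip early and leave you with side products.

The group here is the side-chain nitrogen. With one Boc it attacks the aldehyde, so people reach for two. The Lewis acid possibly removes the extra one, and in any event you would lose nearly everything: double Boc gives 5% or less.

Order 5-bromopentan-1-ol and go through 5-azidopentanal, which condenses in about 60–70%. Heat the bromide with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any dichloromethane, acid or copper. Small azides can explode, so use a shield, stay small and never distil.

Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature. For your phosphite, condense using catalytic copper(II) triflate in dichloromethane for 16 hours, excluding reductants to preserve the alkyne and azide. Finally, stir with polymer-supported triphenylphosphine in THF and water for about 72 hours, and filter to obtain the amine.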